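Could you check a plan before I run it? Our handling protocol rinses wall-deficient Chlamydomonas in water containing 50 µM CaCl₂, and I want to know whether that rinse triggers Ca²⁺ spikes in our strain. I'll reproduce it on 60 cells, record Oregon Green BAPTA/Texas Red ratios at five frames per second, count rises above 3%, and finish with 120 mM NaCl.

Swelling will dilute the indicator, but your ratio corrects for that. What made me pause was the missing wall, since a cell lacking a structure may also lack responses that depend on it. Wall-deficient Chlamydomonas can stay silent under a hypo-osmotic shock that makes most walled cells spike, possibly because the wall helps them sense it.

That misleads you only if the mutant is standing in for normal cells. You are asking what this rinse does to this strain, so silence would be a true answer, whatever its cause. Your threshold suits small spikes, and the salt tests the dye. Run it as written, in the strain you actually rinse.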